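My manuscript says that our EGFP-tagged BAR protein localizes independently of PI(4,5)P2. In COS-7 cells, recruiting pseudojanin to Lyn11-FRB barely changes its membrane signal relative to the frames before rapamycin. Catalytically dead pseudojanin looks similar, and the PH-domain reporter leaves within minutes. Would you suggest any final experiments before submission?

Submitting now could mistake a protein that was already largely displaced for one that needs no PI(4,5)P2. Lyn11-FRB alone can lower membrane localization. Both enzyme groups carry it, and dividing by the early frames conceals its effect.

First, image your protein alone, with anchor, and with all components, keeping expression, total DNA and timing equal. Score L = 100 × M/(M + C), where M and C are mean membrane and cytosolic intensities, and leave it unnormalized. Score free EGFP too, because full release would still leave 100 × L(EGFP)/L(baseline) percent.

Next, leave out the anchor and co-express constitutively active 5-phosphatase IV for about 14 hours. Compare with inactive enzyme and protein alone. In separate wells, confirm that a PI(4,5)P2 reporter detaches and a phosphatidylserine reporter remains. Loss confined to active enzyme supports dependence, possibly indirect.

The interference is documented for only one protein. If your baseline is unaffected and well above EGFP, the acute result holds for retention over minutes.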